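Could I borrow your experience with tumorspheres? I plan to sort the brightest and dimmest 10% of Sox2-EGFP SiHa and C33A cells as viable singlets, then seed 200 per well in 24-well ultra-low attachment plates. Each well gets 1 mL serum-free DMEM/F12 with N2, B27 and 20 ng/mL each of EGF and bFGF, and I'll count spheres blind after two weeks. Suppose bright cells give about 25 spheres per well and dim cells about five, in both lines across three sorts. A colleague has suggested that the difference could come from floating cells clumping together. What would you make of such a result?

Sphere assays were developed with neural cells, and counting spheres as founders assumes that cells start singly, mostly stay apart and proliferate without attachment. Cervical carcinoma lines can grow in suspension, but epithelial cells can also adhere on contact, so the colleague's suggestion depends on how often they meet.

Here, 200 sorted singlets occupy 1 mL over about 2 square centimetres. That is roughly one cell per square millimetre, with spacing of dozens of cell diameters, and is well below the densities at which aggregation usually dominates. Drift towards the well centre and plate handling will cause some encounters, so individual spheres cannot be guaranteed clonal.

To explain the result, however, clumping would have to create about 20 extra spheres per well specifically in the bright fraction, in both lines, despite identical seeding. Even gathering every seeded cell into 25 clumps would give only eight cells each. A sphere 100 μm across contains roughly a hundred to several hundred cells, so substantial proliferation is still required. Bright cells might survive better by pairing early, but that would need frequent encounters at a density that discourages them. Fusion of growing spheres would lower the count most in the bright wells and so shrink the difference.

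Aggregation is therefore unlikely to account for a fivefold gap. The result would show that Sox2-EGFP-bright cells are enriched for sphere-forming ability, at about 12.5% against 2.5%. Setting a minimum diameter of about 75 to 100 μm and leaving the plates undisturbed will keep small clumps out of the count. Single-cell wells could confirm strict clonality if that claim is needed, but the comparison stands as designed. Whether Sox2 causes the difference, or the cells initiate tumours more readily, remains a separate question.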